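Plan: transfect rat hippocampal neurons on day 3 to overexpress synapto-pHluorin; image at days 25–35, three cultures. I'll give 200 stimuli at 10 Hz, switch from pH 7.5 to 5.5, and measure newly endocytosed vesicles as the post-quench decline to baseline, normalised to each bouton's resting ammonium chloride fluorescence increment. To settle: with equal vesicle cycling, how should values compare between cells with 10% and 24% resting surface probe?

The normalised values should be about the same in both groups of cells.

The extra surface probe raises resting fluorescence, so the question is whether it enters either term of the ratio. At pH 5.5, surface probe is rapidly quenched. The subsequent decline comes from recently internalised vesicles, which are shielded from the bath and dim as they reacidify. The ammonium chloride increment comes from probe in acidic compartments, since surface probe is already bright at rest and is subtracted with the baseline.

Both terms therefore scale with the amount of probe per vesicle, which cancels. Had the denominator been total fluorescence in ammonium chloride, internal fractions of 90% and 76% would have made the cells with more surface probe read about 16% lower. Using the increment avoids this.

With the acid switch timed identically, each value estimates the fraction of the internal pool that has been retrieved but not yet reacidified. Cells with 10% and 24% surface probe can be compared directly, without a surface correction.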